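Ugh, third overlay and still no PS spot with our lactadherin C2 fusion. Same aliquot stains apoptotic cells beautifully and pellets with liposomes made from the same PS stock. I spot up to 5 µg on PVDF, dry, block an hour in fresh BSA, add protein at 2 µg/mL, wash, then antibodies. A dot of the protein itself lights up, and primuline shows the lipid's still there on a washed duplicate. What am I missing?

My best bet is the hour of blocking before the protein goes in. Your controls cover protein activity, detection and lipid retention, but pre-blocking can erase a PS signal, possibly because BSA covers the small head groups.

Put the dried membrane straight into fresh 3% BSA in PBS with 0.1% Tween 20, already containing your 2 µg/mL protein, and rock for 1.5 hours at room temperature. This isn't established for every protein, so run a pre-blocked strip with the same probing time and exposure. Include PC and solvent spots.

If both are blank, dried PS may bind too weakly, since lactadherin C2 partly inserts hydrophobic loops into a bilayer. Try parallel strips:

1. Test for loss during washing. Omit Tween throughout, use three 2-minute washes, and shorten detection with a directly labelled anti-tag antibody.
2. Test for weak binding. Use those conditions with 10 to 20 µg/mL protein, watching PC for false signal.
3. Test presentation. Spot 0.1 to 2 µg of PS on nitrocellulose, alone and mixed 1:4 with PC.

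Use fatty-acid-free BSA throughout. Adding calcium won't help, because this domain doesn't need it.

If those stay blank, drop the overlay. Capture liposomes containing 20% PS and 1% biotinylated PE on a streptavidin plate, and probe without detergent alongside PC-only liposomes. If you just need evidence of PS specificity, extend your working pelleting assay to 0, 5, 10 and 20% PS, with PG as a charge control and a no-liposome tube. That is stronger evidence than a spot anyway.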